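Is the population you harvest still the one you started?

Yeast that depend on two overlapping pieces of an essential gene grow poorly. One night without selection for the pieces' plasmids can bring back the intact protein, probably because recombination repairs the gene and repaired cells race ahead.

Cultures of hamster cells chosen for lacking a surface sugar can fill up with sugar-making cells of unknown origin, until they behave like their parent line. In each case, propagation replaces defective cells with ones free of the defect.

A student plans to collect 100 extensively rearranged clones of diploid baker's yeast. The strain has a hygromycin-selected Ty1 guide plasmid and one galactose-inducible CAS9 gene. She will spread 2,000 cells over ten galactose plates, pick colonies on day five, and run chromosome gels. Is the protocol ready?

Her cells also face prolonged growth with an escapable disadvantage, so escapers should prevail.

| Culture | Intended state | What prevails |
|---|---|---|
| Split-gene yeast | Fragmented protein | Intact protein |
| Hamster cells | No sugar | Sugar makers |
| Her yeast | Continual cutting | Cells lacking CAS9 |

At about 0.1% survival, she can expect two colonies, neither extensively changed.

Unlike the other winners, hers haven't returned to normal. Cutting probably causes the CAS9 loss, and survivors average three alterations, excluding aneuploidy. A short pulse matches that with over 75% survival. She should induce for two to four hours, plate on glucose and remove the guide plasmid, retaining CAS9-negative clones and expecting only a few changes in each.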